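Evidence that a process has started will exaggerate its success whenever a later requirement can fail independently.

Consider human zinc-finger proteins, prepared to discover which DNA sequences they bind. A fluorescent tag and a band of the right size show that protein is present, yet many such preparations yield no binding pattern. Why some protein sources work better is unknown.

Heart valve lining cells grown from stem cells can also pass inspection, carrying the proper markers before sliding into a connective tissue state. Growth factors used to make them probably drive the slide. The two cases share a gap between check and goal, without sharing a mechanism.

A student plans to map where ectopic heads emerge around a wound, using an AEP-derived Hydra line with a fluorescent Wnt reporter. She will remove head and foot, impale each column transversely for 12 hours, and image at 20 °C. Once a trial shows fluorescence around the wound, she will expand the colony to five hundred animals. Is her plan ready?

Her decision also rests on a check that precedes the goal.

| Case | Reassuring sign | Still required |
|---|---|---|
| Protein | Correct band | Selective DNA binding |
| Valve cells | Correct markers | Lasting identity |
| Hydra | Wnt signal | Head construction |

She could therefore raise hundreds of glowing animals and have no heads to map. Strain matters in a way the table cannot predict: Basel and 105 form ectopic heads, while AEP does not, although all three induce Wnt genes. Her line may well behave like its parent.

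Before expanding it, she should test the parental stock beside identically treated Basel, counting ectopic tentacles on day four. If only Basel responds, she should map heads in Basel. Any extension to aboral heads requires 12 hours of lengthwise threading and then removal of the oral half, to lift suppression by the regenerating oral end.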